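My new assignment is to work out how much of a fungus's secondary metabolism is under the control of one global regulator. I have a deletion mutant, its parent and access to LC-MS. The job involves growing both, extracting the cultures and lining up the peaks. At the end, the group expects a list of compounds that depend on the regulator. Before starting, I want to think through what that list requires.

A dependent compound will vanish only if two things hold: the parent must make it, and the growth conditions must leave the regulator necessary. Picking the most productive medium takes care of the first alone.

*Aspergillus niger* is my reminder. Yeast extract sucrose (YES) agar gives it a slightly broader repertoire, but frees asperrubrol, atromentin and JBIR86 from their need for LaeA. Czapek yeast autolysate (CYA) agar exposes that need. Relying on YES could cost me something like half the affected compounds, so for that fungus and regulator I would choose CYA.

The evidence is too narrow to assume the same elsewhere. For any other pairing, I will first grow mutant and parent on contrasting media, extract them alike and compare peak areas within each medium. Then I will scale up wherever both conditions hold.

If an expected loss fails to appear, I will try something leaner. Compounds that neither strain makes will be marked untested. I will verify hits in an independent deletion and give the group one list per medium.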